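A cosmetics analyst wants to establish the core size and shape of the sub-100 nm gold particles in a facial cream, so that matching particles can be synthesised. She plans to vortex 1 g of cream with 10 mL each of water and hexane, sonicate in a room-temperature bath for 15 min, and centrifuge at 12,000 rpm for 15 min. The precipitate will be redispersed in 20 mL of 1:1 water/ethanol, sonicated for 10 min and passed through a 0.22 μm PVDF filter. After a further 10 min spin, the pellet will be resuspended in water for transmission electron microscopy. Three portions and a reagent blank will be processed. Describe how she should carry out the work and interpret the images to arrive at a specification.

Solvent extraction followed by electron microscopy relies on particles being insoluble, dense, mechanically robust and stable under the beam. It can mislead with soft carriers or soluble particles, so the first question is whether this treatment could fuse, break or reshape gold. Water, hexane and ethanol do not etch it, and a short room-temperature bath sonication is far milder than the prolonged, intense treatment normally needed to alter compact cores. Ethanol and pelleting may disturb coatings and cause clumping, but the individual outlines generally remain visible. Shifting the size distribution would take widespread fusion, which is unlikely here.

Selective loss is the other consideration. Assuming an ordinary rotor giving roughly 15,000 g, cores of a few tens of nanometres and above should pellet usefully, while those below roughly 20 nm will lag, especially in the more viscous water/ethanol. Single sub-100 nm particles fit easily through the filter, although clumps may not. These losses matter only if they remove a distinct size class, which she can check by looking for colour on the membrane and spinning a little supernatant harder.

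She can go ahead as planned, and the images should represent the original cores. She should keep the bath cool, retain the pellet while removing the hexane and aqueous layers, and dry the final suspension unstained on carbon-coated grids. At calibrated magnification, she should confirm gold by X-ray spectroscopy or diffraction, since creams can contain titania or silica, and check that the blank is clear. She should then measure several hundred cores per portion across scattered fields, recording equivalent diameter, aspect ratio and shape, and counting touching particles separately where their boundaries are clear. The specification should give the number-based median diameter, its spread, the shape fractions and the agreement between portions. It will define the cores for synthesis, but not their coating or aggregation state in the cream.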